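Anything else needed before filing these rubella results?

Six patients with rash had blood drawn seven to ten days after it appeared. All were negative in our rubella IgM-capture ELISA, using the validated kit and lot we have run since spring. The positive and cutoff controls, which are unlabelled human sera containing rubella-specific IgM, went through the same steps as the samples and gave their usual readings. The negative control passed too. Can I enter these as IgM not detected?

Yes, you can enter them that way.

Passing controls can mislead when they are made from something like biotinylated IgM. That sticks to the capture surface and binds the streptavidin-enzyme by itself, so the wells turn colour even if the antigen or detection antibody is useless. Patients who really have the antibody then come out negative on an apparently valid plate.

Your description rules out that shortcut. Unlabelled rubella-specific IgM produces a signal only by being captured, binding rubella antigen and having that antigen detected, just as a patient's IgM would. Had any of those steps failed, your positive and cutoff wells would have faded as well. They read normally, in a kit and lot you have already validated, so apply the insert's cutoff and file the results.

An outside weak positive remains useful for routine monitoring and for judging future lots, but nothing here calls for troubleshooting. Put the onset and collection dates on the reports as usual, since the meaning of a negative IgM depends on timing.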